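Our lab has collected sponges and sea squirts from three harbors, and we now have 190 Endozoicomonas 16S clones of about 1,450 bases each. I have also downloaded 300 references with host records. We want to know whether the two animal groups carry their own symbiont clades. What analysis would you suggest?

One Endozoicomonas cell can hold several divergent versions of 16S, while a clone records only one. A pooled tree may thus sort by version, inventing or concealing a host pattern.

Begin by aligning everything with individual copies from finished genomes. Diagnostic blocks are those that differ within a strain and reappear in other strains. Label your clones and all 300 references by these blocks, leaving out doubtful sequences and any under 1,400 bases. Retain the commonest reference type. Perhaps a third of the data will go, so check whether sponges or sea squirts lose more, and give any large second type its own analysis.

Realign with Hahella as an outgroup, then build parsimony, likelihood, and Bayesian trees. They may disagree on around two-thirds of their splits, so claim specificity only for clades in their strict consensus, ideally ones found in every harbor. Keep those claims to broad host groups.

The size of the pooling error is uncertain. Coloring an unfiltered tree by version and host will show whether it affects you.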